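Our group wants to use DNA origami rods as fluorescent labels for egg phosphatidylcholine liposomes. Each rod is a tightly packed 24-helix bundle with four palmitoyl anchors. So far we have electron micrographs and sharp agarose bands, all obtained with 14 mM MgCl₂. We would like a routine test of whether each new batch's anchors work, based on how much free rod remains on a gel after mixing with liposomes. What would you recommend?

Your present buffer could let a defective batch pass, because magnesium can hold DNA against phosphatidylcholine without functioning anchors. Spiking the tubes with NaCl leaves that risk, as sodium escapes from the wells and the tank supplies more magnesium. Build the test around magnesium-free solutions from start to finish.

Wash the rods five times on a prerinsed 100 kDa filter with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, and use this buffer for the liposomes. Start with one-hour incubations of 3 nM rods across 0–500 µM lipid. Separate them on ice-cooled 1.5% agarose, cast and run in unsupplemented 0.5× TAE, for 90 minutes at about 65 V. Report the fractional loss of free band relative to the lipid-free lane.

Experience elsewhere is inconsistent, and dense bundles may be less tolerant, so take fresh micrographs and require anchorless rods to show no shift at maximum lipid. If the rods unravel, try more NaCl, then the least magnesium that preserves them, repeating that control each time.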